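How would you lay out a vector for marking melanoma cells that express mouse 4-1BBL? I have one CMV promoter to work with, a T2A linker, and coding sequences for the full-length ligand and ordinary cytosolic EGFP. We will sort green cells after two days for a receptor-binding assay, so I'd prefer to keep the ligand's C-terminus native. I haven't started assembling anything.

Keeping that end native means putting a type II membrane protein second in a shared frame, so it matters what comes before it. Following a secreted partner can nearly abolish display, as happens to 4-1BBL after IL-12, and for such pairs the ligand should go first. The cause is uncertain, but the upstream signal peptide may commit the ribosome to the translocon too early.

Your partner is cytosolic. EGFP has no signal peptide and never enters the secretory pathway, so the ligand's own anchor is the first targeting signal the ribosome meets, just as in the natural protein.

Use the conventional layout: Kozak sequence, EGFP without its stop codon, T2A, and full-length 4-1BBL with its signal anchor and final stop. The long remnant stays on EGFP, and the ligand gains only a proline at its cytosolic end. Display is likely but untested for this pairing, so confirm that intact green cells stain for 4-1BBL, then sort and assay as planned.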